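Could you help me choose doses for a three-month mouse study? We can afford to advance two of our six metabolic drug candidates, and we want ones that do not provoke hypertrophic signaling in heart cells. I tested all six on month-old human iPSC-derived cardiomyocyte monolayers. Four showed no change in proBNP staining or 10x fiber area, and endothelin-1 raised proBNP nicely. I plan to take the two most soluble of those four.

Measure NPPA and NPPB by quantitative PCR for all six before choosing candidates or doses. Your stains can miss two- to fivefold inductions even when endothelin-1 works.

Use nontoxic, serum-free, 24-hour exposures across four or five differentiations, adding 10 nM bryostatin-1 as a moderate control. Normalize to ACTB and 18S, then calculate 2^−ΔΔCq against vehicle. Advance a candidate as negative only if both controls respond and both genes' upper confidence limits remain under a threshold set from vehicle noise. Repeat unclear results, and only then let solubility break ties.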